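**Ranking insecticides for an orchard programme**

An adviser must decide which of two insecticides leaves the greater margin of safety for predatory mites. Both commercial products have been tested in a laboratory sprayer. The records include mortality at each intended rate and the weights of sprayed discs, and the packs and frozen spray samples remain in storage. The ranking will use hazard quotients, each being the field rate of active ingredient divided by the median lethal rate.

Most people would begin by fitting mortality to the intended rates. However, packs may contain about a quarter less than declared or over a third more, and opposite errors can reverse a close ranking. Because that range is only provisional, each pack needs its own check. Assay both products and their spray samples by validated chromatography, confirming stability in storage. Recalculate each rate (g/ha) as measured solution concentration (g/L) × disc deposit (L/ha), where 1 µL/cm² equals 100 L/ha. Refit the curves, and only then calculate and compare the quotients.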